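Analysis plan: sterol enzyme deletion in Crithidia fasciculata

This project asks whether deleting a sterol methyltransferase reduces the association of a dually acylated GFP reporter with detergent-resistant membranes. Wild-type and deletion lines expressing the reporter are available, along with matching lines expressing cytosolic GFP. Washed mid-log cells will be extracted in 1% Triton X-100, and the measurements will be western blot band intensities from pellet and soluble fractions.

The primary comparison will use an intermediate extraction temperature. Cold can leave even loosely associated reporter insoluble, and 37°C releases even firmly associated reporter, so testing only these conditions would favor a false negative.

We will first extract wild type alone at 15, 20 and 25°C and select the temperature at which reporter first appears appreciably in the supernatant. This pilot is necessary because support for 20°C is narrow. The chosen temperature and a 10-minute incubation in a controlled block will be locked before any deletion samples are processed.

At least three independent cultures per line will be extracted at 4°C, the selected temperature and 37°C. The outcome is background-subtracted pellet intensity divided by background-subtracted soluble intensity, compared at the selected temperature with Welch's t-test.

A valid run requires wild-type reporter to pellet cold and dissolve warm, with cytosolic GFP always soluble. Microscopy will verify membrane localization. A decrease confined to the middle temperature will be reported as weakened association, without attributing it specifically to lipids, anchoring proteins or acylation.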